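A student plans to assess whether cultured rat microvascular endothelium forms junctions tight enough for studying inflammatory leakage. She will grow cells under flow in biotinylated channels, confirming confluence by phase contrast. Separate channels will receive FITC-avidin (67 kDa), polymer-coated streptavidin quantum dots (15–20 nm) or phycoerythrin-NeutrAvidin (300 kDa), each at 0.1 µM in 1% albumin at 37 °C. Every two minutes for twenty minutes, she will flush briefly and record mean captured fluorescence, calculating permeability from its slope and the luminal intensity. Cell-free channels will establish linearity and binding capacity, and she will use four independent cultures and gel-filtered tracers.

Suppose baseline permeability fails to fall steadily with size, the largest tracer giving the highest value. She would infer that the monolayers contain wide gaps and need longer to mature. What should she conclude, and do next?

What would wide gaps actually do to these tracers? Avidin is roughly 7 nm across, and the other two are perhaps two to three times wider, so they diffuse two to three times more slowly. Even through enormous holes, avidin should therefore arrive fastest. If fluid flow carried everything through, the values would approach equality. Gaps can flatten the size ranking, but we need something else to reverse it.

Could avidin be saturating the surface? At 0.1 µM and a plausible permeability of 10⁻⁶ cm/s, we collect roughly 7 × 10¹⁰ molecules per square centimetre in twenty minutes, against around 10¹² sites on a well-coated surface. Local saturation beneath gaps is possible, but general exhaustion is unlikely, and she measures capacity. Gel filtration deals with free dye, and dividing by luminal intensity largely cancels brightness differences.

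Now consider how small the true signal could be. A tight barrier might pass a large tracer at roughly 10⁻⁸ to 10⁻⁷ cm/s. Over 1,200 seconds, that delivers the contents of a layer of perfusate only about 0.1 to 1 µm deep, no thicker than the cells themselves. Modest binding and uptake could exceed that. Microvascular endothelium at 37 °C internalises material within minutes, and coated quantum dots can adhere and accumulate in endosomes, where they stay bright while fluorescein dims in the acid. A brief flush will not remove them, and mean fluorescence counts them as having crossed. Their accumulation could even be linear, and cell-free channels would never reveal it.

She should conclude that cell-associated tracer may be inflating the apparent permeability, and hold off on longer maturation. I am confident that gaps alone would not explain the reversal, though less sure that uptake does. Next she should run each tracer, pre-blocked with biotin, over matched monolayers to measure accumulation without surface capture. She should also take confocal sections through the thicker cell regions, checking whether fluorescence lies on, within or beneath the cells.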